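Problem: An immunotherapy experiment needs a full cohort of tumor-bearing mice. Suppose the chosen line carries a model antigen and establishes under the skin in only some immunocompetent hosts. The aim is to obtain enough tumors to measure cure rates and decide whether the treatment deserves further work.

Most people first inject more cells, which leaves CD8-mediated rejection intact. Pilot one intraperitoneal 200 µg dose of depleting anti-CD8 at inoculation against isotype. At least one antigenic line then establishes consistently, with CD8 cells returning in around three weeks.

Restored counts can mislead. In some models, transient immune blockade at implantation prevents cures by radiation plus anti-CTLA4, although this is unconfirmed three weeks after anti-CD8.

If take improves and counts fall and rebound, proceed, adding undepleted, equally treated controls of similar tumor size and staining both groups' tumor-specific CD8 infiltrates for CD103.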